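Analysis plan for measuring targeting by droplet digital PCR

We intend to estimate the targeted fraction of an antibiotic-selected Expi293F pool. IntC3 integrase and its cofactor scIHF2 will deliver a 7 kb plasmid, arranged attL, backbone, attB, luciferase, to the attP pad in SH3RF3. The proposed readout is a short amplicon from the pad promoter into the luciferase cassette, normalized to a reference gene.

We will add a promoter-to-backbone assay. With an 11 kb antibody donor carrying both recombination sites, selected integrants at this pad are predominantly whole plasmids joined through attL. Should our smaller donor follow suit, the locus will read promoter, attP, backbone, attB, luciferase, attL, and the proposed attB assay will undercount badly.

We will sequence both assays' products from the pool, using parental DNA as the negative control, and report each junction separately. Because backbone alone could also produce the added signal, we will accept individual clones only after confirming both ends, internal order and copy number.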